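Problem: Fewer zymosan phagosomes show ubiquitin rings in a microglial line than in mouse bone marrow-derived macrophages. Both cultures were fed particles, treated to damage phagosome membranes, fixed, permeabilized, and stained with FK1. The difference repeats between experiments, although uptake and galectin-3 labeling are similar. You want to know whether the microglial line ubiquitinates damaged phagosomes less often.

Most people would first add replicates and a secondary-only control. Neither excludes rings being hidden by cytosolic polyubiquitin, which FK1 itself stains.

1. Test detection in intact cells of both types. Where available, use wild-type Legionella and its translocation-defective dotA mutant. Expect roughly 55–80% positive wild-type vacuoles in marrow macrophages or U937 cells.
2. Inspect the cytosol at identical, unsaturated settings. If the controls are clearly distinguishable, keep scoring intact cells.
3. If bright cytosol hides the positive control, report recruitment as not reliably assessable in intact cells. Gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Pellet nuclei at low speed, spin the supernatant onto coated coverslips, fix, and stain.
4. Score at least 100 membrane-marker-positive phagosomes per replicate, setting the threshold from undamaged ones. Confirm that macrophage scores survive isolation and negatives stay negative.

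A gap that closes suggests masking. Verify this locally, because findings in U937 cells vary between labs, the effect is unconfirmed in Drosophila Kc167 cells, and it may not apply to zymosan.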